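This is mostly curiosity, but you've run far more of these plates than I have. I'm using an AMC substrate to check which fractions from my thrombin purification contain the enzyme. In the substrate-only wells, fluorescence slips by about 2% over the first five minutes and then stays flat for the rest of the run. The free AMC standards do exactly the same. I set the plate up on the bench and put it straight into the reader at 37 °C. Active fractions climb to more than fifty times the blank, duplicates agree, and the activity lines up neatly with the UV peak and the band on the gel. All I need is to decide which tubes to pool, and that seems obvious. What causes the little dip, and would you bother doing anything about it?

The dip is almost certainly the plate warming from room temperature to 37 °C, and I wouldn't do anything about it. AMC, like most fluorophores, gets slightly dimmer as it warms, because more of the absorbed energy is lost as heat. Once the temperature settles, so does the signal. Your free AMC standards do the same thing, which points to the fluorescence readout rather than anything happening to the substrate.

A 2% shift can't change your decision when active fractions reach fifty times the blank and agree with both the UV peak and the gel. Go ahead and pool them, leaving out any edge fractions with noticeable contaminating bands if purity matters more than yield.

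If you later want accurate rates, such as a specific activity for the pool, warm the covered plate and reagents for about ten minutes before adding enzyme, and read the standards at the same temperature.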